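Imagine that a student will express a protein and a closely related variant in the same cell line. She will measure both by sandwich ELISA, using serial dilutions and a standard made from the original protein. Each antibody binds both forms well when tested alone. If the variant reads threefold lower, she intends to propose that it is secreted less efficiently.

Equal concentrations of two variants can give unequal sandwich signals, even when each antibody binds both well.

Question 1. Would her low reading demonstrate poor secretion?

No. It could reflect less protein or less signal per unit of protein. Ancestral spike reads roughly fourfold low against Beta with one antibody pair, although the effect's reach to other proteins is unknown.

Question 2. Would close replicates and parallel dilution curves distinguish those explanations?

They would not. Multiplying every apparent concentration by the same factor preserves both features. She needs a concentration obtained without the ELISA.

Question 3. What should she do before making her proposal?

She should obtain both proteins intact, purified and prepared like her samples, quantify them by A280, and run duplicate dilution series together. For the variant, she calculates r = apparent concentration on the original curve / known concentration. If r stays acceptably near one, the threefold gap stands and secretion is worth investigating. If not, she should use separate standards, verify recovery with another known preparation, and pursue only the gap that remains.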